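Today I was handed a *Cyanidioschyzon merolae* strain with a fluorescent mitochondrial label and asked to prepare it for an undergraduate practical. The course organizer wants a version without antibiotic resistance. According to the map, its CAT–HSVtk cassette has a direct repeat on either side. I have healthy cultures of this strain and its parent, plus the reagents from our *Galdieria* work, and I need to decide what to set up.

Ordinarily I would reach for ganciclovir, but success in *Galdieria* does not carry reliably across genera. It hardly restrains CAT–HSVtk *Cyanidiococcus*, leaving rare recombinants swamped. I will use 5-fluoro-2′-deoxyuridine (5-FdU), which works there and in *C. merolae*.

The *Cyanidiococcus* dose, 10 µg/mL, needs confirming here, so I will bracket it in twofold steps in chloramphenicol-free MA, alongside untreated controls. I want most labeled cells dead by day 7 and wild type alive. Then I will allow roughly three weeks in total for outgrowth, and check clones by PCR and chloramphenicol sensitivity.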